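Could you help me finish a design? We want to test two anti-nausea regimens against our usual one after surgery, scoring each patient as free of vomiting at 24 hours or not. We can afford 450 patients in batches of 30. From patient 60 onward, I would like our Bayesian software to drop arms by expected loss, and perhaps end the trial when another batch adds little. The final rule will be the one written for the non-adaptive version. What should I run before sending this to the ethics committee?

Your most important job is to test that look at patient 60. Keeping the old final rule does not guarantee the old false positive rate: expected-loss dropping pushes it up in a simulated three-arm design much like yours. Only your own runs can tell you whether that happens here.

Begin with all 450 patients in one stage, adjusting the size or margin unless type I error is below 5% and type II error is below 20%. Then enable dropping and generate 5,000 or more trials with three equally effective regimens. Count how often either new regimen wins. Try first stages of 60, 90, 120 and upward, always within your total, until that share falls below 5%. Recheck power there.

For early stopping, one serviceable order is to tune the threshold last. It is the expected gain in the probability of a correct decision required to justify another batch. Replay saved null and alternative runs across a grid, and choose the largest threshold meeting both error targets. Send the committee that design once it passes on 5,000 fresh trials.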